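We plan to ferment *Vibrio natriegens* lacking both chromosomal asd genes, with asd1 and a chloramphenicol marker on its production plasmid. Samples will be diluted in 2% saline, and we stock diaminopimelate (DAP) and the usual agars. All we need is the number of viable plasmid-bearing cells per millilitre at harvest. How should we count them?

Osmotic shock is the usual worry with this marine organism, but your saline covers that. A subtler issue is that some cells could grow only by taking in a supplement, and cells that can't admit what they need vanish from a count. Added DAP doesn't appear to rescue this species once it loses DAP synthesis, possibly because import is poor. That is why such strains should be complemented before their last deletion, and why cells that drop your plasmid may not grow even on DAP agar.

However, you are counting only carriers, and every carrier makes its own DAP. Whether the others could be rescued cannot change that number. Spread tenfold dilutions on ordinary salt-supplemented chloramphenicol agar, choose plates with 30 to 300 colonies, multiply by the dilution factor and divide by the volume plated.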